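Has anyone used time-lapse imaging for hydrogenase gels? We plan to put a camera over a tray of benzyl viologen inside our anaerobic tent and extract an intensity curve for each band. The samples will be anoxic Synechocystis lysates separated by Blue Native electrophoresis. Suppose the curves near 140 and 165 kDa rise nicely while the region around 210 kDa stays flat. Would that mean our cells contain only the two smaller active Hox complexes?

No. A prominent Hox form near 210 kDa stains under 100% H2 but goes unseen with benzyl viologen in typical tent gas, probably for lack of hydrogen. Your camera records that same stain, so the curves establish only that the smaller forms are active. Load one lysate equally on three strips. Give one 1 mM benzyl viologen in the tent. Give the others 1 mM benzyl viologen and 1 mM methyl viologen, respectively, under pure hydrogen in sealed, safely flushed vessels. Compare at equal times, and count forms from the pure hydrogen strips.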